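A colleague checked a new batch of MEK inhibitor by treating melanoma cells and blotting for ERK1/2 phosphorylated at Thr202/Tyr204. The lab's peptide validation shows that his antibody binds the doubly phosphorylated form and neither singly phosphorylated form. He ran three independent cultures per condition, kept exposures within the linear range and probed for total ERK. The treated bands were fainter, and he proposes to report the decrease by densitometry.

Divide each phospho-ERK band by its total ERK band, then compare treated with vehicle across the replicates, just as he proposes. Neighbouring sites cause trouble when an antibody accepts both single and double phosphorylation, because a rise in one form can hide a fall in the other. That calls for peptide capture and mass spectrometry against labelled partners. His antibody is verified to see only the double form, so there is no such pooling. The Western is adequate, and he can report the change in doubly phosphorylated ERK.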